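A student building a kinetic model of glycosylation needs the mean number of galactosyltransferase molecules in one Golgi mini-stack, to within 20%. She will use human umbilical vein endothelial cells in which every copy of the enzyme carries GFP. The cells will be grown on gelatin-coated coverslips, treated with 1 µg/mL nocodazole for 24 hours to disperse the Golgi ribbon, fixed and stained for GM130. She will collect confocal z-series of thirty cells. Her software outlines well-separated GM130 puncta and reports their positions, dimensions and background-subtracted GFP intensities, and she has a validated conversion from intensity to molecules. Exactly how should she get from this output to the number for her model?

Follow the enzyme from the ribbon to the spreadsheet. Every copy carries GFP and the conversion is validated, so there is no untagged pool to correct for. During nocodazole treatment, enzyme cycles through the endoplasmic reticulum and collects in scattered Golgi elements. Twenty-four hours is ample for this. Whatever remains in the reticulum is rightly left out, since the model concerns enzyme within a stack.

Removing microtubules disperses the ribbon, but it does not guarantee that every stack ends up alone. Two or more may stay linked or form side by side. Fixation preserves those groups, and the confocal microscope can blur each into one spot. Being well separated tells us that a punctum is far from other puncta, but not how many stacks are inside it.

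This matters because averaging puncta gives molecules per spot. If just three spots in ten held a pair, the answer would be 30% too high, however many cells she imaged. Keeping only the smallest or dimmest spots would instead select against large single stacks. Nor can a histogram settle the matter, because stacks vary in size and the main peak could itself represent pairs. She needs a stack count from images that resolve them.

Finally, the software draws its boundary around GM130, on the cis face, whereas galactosyltransferase sits towards the trans face. The offset can be a few hundred nanometres, so a tight outline risks clipping the GFP signal. She cannot rely on this undercount cancelling the overcount from grouping.

Sum each punctum's background-subtracted GFP in three dimensions, enlarging outlines to capture the whole signal, and convert to molecules. Count stacks in about 100 identically selected puncta across several cells on a matched coverslip by three-dimensional super-resolution imaging. Divide mean molecules per punctum by mean stacks per punctum, bootstrapping over cells for uncertainty. Hidden grouping is unproven here, but I think it is too plausible to ignore at 20% accuracy.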